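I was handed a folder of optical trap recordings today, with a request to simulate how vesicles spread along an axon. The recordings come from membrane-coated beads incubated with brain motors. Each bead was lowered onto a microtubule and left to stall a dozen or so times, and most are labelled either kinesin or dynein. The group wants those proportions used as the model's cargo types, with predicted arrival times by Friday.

My predictions will hinge on whether a cargo is able to turn around, and these labels cannot tell me that. A dozen stalls at one landing amount to one look at the motors facing the track. An opposing motor could be sitting elsewhere on the membrane. If I copy the labels, I may build two one-way populations into a model of what is really one mixed population.

Before fixing the inputs, I need new recordings. I'll ask the operator to record a bead, lift it well off the surface, let it tumble with the laser off, then catch that same bead and return it to the same microtubule.

I'll estimate p as the fraction of one-way first landings that went plus-ward. If the beads are alike, all carry both motors, and land independently, about 2p(1−p) should reverse on the second landing. Separate populations should give no reversals.

Meanwhile, I'll simulate both possibilities and mark the arrival times as provisional. I also won't use the retest reversal fraction as a switching rate in axons, since we impose the tumbling ourselves.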